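How can a working antiviral coating score zero? Compare it with bare stainless steel. During long wet contact, steel itself can sharply reduce the amount of some viruses that you recover, so subtracting its result wipes out the coating's.

Fly researchers face something similar. They silence neurons with a toxin, and use a disabled version as the control. Yet that version can weaken a larva's attraction to pheromone, possibly through indirect toxicity, so the deficit looks too small. In both cases, the supposed zero has moved.

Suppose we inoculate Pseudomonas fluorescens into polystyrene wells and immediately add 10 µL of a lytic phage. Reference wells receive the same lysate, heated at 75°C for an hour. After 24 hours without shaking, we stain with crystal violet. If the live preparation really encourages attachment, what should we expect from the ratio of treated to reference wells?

Notice that every well has been dosed with something. Whenever a reference has its own activity, that activity is silently deducted from the answer. Our heated lysate, like the disabled toxin, has lost one known function, and like the steel, it is trusted to do nothing.

The analogies can't give us the direction. That comes from Shewanella, where heat-inactivated phage stock can increase biofilm, for unknown reasons. If it does so here, expect a ratio that understates stimulation, perhaps even falling below one. Any real removal would look too large.

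Laboratories disagree about this effect, so test your own host. Give a third set of wells 10 µL of plain medium. Subtract blanks, divide both the live and the heated readings by that group's mean, and report the heated stock as a separate treatment.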